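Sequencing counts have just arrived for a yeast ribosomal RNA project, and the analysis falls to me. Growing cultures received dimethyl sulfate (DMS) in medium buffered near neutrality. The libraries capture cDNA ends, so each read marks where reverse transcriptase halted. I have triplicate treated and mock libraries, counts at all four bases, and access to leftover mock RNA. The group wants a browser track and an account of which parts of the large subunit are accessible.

These counts are stops, just like gel bands, so a recurring U peak deserves attention: it might be pseudouridine, which my aligner cannot distinguish and DMS seems to favor over uridine. A standard A/C pipeline would silently discard it, and a purely structural reading would claim too much. I wouldn't extend this reasoning to alkaline probing, unmodified transcripts, or mutation counts.

First I'll export U and G positions enriched over mock in all replicates as a second track. Only the folding file gets those bases blanked. Then I'll overlay yeast's annotated pseudouridines.

Overlap won't be enough, given how slight the evidence is and how unevenly it holds between labs. I want to confirm it with the carbodiimide CMCT. The reaction needs about 30 micrograms of mock total RNA and 0.17 M CMCT in denaturing urea-bicine-EDTA, around pH 9, at 37 °C for 10 minutes. I'll precipitate it and resuspend in 50 mM sodium carbonate plus 2 mM EDTA at pH 10.4. Four hours at 37 °C frees ordinary G and U but leaves pseudouridine tagged at N3.

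I'll count stops against a parallel library made without CMCT, suspecting poor reversal if G and U light up broadly. Ribosomal RNA has strong natural stops, and those positions must remain undecided.

Where both chemicals give peaks, I'll infer a likely exposed pseudouridine. With just CMCT, it is likely one sheltered in the cell. With just DMS, it could be plain uridine in a peculiar setting. No DMS peak tells me neither that a base pairs nor that it is unmodified. Pending these libraries, my annotation will offer both possible pseudouridine and local environment.

Finally, I can refold extracted RNA and an unmodified transcript identically, then probe both. Extraction preserves pseudouridines, so it is a peak's absence from the transcript that would support modification.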